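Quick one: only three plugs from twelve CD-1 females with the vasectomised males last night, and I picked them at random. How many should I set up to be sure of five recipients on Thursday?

Set up about 35 if you pick at random, or 15 or 16 if you choose females in oestrus. Three from twelve is normal for a four to five day cycle, so there is no reason to blame the males. At that rate, 20 females would average five plugs but leave you short about four times in ten, whereas 35 gives you roughly a 95% chance.

I'd select them, since at least half should then plug. Look for a swollen, pink, moist vulva with a gaping opening, and put one or two females with each male late in the afternoon. You'll need to screen 50 or so to find enough. If you have fewer, give them soiled male bedding three days beforehand, which brings more into oestrus on the night you need.

Pair on Wednesday evening for oviduct transfers on Thursday at 0.5 dpc, or Monday evening for uterine transfers at 2.5 dpc. Check early the next morning, before plugs fall out. Spare plugged females can go back into the pool after about two weeks.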